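This method is for photographing frogs so that software can recognise individuals by their back and leg markings. With adult agile frogs carefully photographed out of direct light and matched by HotSpotter, holding animals dry leaves the true match below first place roughly 5–20% of the time, probably nearer the low end on a plain background. Letting them swim freely fails about one time in five. Holding them underwater puts the true match first almost every time.

Restraint helps by standardising posture, which keeps leg markings comparable between images. Water probably helps by removing shadows cast by uneven skin: the software often matches these shadows on dry frogs, even in shade, but not on submerged ones. Submerged skin can also look less glossy. A patterned background may account for much of the dry method's disadvantage, though probably not all, so use a plain one either way.

Have an assistant hold the frog by the ankles, back upwards, and briefly submerge it in shallow, clean water, gently drawing the hind legs back into the same pose each time. One way to take the picture is to rinse the frog first, keep fingers off its markings, block direct light and shoot square to the back without flash. One way to prepare the images is to adjust exposure for skin tone, orient them alike and select the whole body and legs.

To decide how many candidates to inspect by eye, query verified recaptures against a realistically sized database holding one true match each. The false rejection rate at rank k (%) is 100 × true matches ranked worse than k / true pairs queried. Calculate it for k = 1, 10 and 20.

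The advantage holds for adult agile frogs photographed indoors with one camera and matched within a season among a few hundred images. For other species, software, lighting or matching across years, keep the plain background and standard pose anyway. Before committing extra staff there, photograph the same frogs held dry and held underwater at capture and recapture, with identical background, shade and pose, and compare ranks.

Dry restraint is adequate if you will inspect ten to twenty candidates, as the top ten contain about 95% of true matches. If you work alone, photograph frogs free in water and inspect at least ten candidates, which recovers over 90%. That is also the first thing to try for animals too fragile to hold. Otherwise, default to holding adults underwater in a standard pose over a plain background.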